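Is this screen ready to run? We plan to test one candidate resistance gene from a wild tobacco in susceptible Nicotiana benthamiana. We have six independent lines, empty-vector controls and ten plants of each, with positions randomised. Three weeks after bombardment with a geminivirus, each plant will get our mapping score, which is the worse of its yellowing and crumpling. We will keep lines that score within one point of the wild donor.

Best answer: Not quite, because you collapse two outcomes before comparing anything. Whenever parts respond differently, the combined figure tends to understate the part that responds most. It happens in cell culture, where a group labelled as dividing comes to include cells that stress has sent into a protective rest. Their survival raises the group's average and disguises how much resting helps.

Your mixture is yellowing and crumpling, and taking the worse one lets an unchanged symptom conceal the other completely. With your cutoff, you could throw away six resistant lines.

One gene may supply only part of a donor's protection. In Arabidopsis it can remove most yellowing and nine tenths or more of the viral DNA, yet leave the curling. That evidence is narrow, so let your own plants show whether it applies. Keep two columns of blind scores, from 1 to 5, and compare each with the empty-vector plants by a Mann–Whitney test, corrected for multiple comparisons. Add qPCR on young leaves. Drop the donor cutoff, and keep lines that reproducibly have less virus and at least one reduced symptom.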